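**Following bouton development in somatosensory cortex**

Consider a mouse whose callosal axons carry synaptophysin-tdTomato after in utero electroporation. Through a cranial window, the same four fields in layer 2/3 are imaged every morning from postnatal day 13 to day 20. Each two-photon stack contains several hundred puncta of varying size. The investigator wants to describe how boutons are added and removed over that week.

Daily stacks support a measurement of net change. Count puncta with fixed settings, divide by volume to obtain density D, and plot 100 × (D₂ − D₁)/D₁ for each field. Reserve individual tracking for movies of up to 30 minutes, with stacks 30 seconds apart.

Immature puncta travel, divide and fuse within minutes, so matching across days mistakes rearrangement for elimination and formation. Size filtering cannot cure this, because large puncta also travel. The overestimate is unmeasured but probably greatest in younger pups, so check movement at every age.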